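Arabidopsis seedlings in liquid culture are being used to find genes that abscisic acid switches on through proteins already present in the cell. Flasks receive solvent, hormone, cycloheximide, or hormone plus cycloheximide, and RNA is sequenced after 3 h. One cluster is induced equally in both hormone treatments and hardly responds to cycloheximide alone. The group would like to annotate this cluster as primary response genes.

**1. Do the data justify that annotation?**

No, they show resistance at 3 h and leave the class open. A gene that needs new protein for full induction can start slowly under cycloheximide and later draw level, perhaps because its feedback repressors are never made. The drug-only flasks can look normal throughout.

**2. Which experiment would decide it?**

The group should run a hormone time course to find each gene's first rise, then sample all four treatments at that point and later. At times with significant induction, they should calculate inhibition from unlogged, normalized expression as 1 − (combined − solvent)/(hormone − solvent). Genes that stay under 20% from their first rise qualify as primary. Calls that change when the drug-only value replaces solvent in the numerator should be flagged.

**3. Suppose a gene loses half its induction at 1 h but none at 3 h. What is it?**

It is probably a secondary response gene, since early inhibition falls within the working range of 20–80%. Evidence for such recovery comes from one mammalian cell type, so the group should plot all four treatments over time to see whether seedlings show it.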